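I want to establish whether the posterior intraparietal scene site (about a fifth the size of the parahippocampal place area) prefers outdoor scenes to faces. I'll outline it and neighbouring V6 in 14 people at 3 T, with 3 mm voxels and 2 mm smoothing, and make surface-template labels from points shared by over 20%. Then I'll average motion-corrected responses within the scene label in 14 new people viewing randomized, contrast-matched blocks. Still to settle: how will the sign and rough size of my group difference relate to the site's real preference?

A probabilistic label marks where a site tends to fall across people. With 14 people, the 20% threshold admits any point shared by just three. Because this site is small and its position varies, the label will cover only part of each new person's site and include surrounding cortex, probably some V6. The measured difference is a weighted average of these tissues, with further blurring from the 3 mm voxels. The new participants played no part in drawing the label, so selection will not inflate it.

The group difference should therefore have the right sign but understate the real preference. As a rough illustration, if half the label is true site and the rest responds equally to both categories, I will measure half the real difference. Reversing the sign would require a substantial face preference in the surrounding tissue, which is not expected of motion-sensitive V6.

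A reliable positive difference will support a preference for outdoor scenes, and I will report its size as a conservative estimate.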